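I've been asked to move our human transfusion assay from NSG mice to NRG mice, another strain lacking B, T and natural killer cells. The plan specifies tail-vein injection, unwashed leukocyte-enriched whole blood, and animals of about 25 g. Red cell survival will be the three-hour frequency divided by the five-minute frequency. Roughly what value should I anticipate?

This calculation assumes that nothing happens until I first look. Yet rapid removal can erase a starting condition before anyone records it. Worm embryologists face that with the enzyme that unwinds DNA: when it assembles without activating, it can be gone by mitosis, perhaps being less stable, and they wrongly infer that it never assembled.

For me, the unseen state would be the full dose in circulation. If part has gone by the first bleed, my quotient will be too large, and I could credit the new strain with perfect survival.

In NSG mice, five minutes is already in the trough for this product. Some human cells are sequestered, and normalized red cells tend to exceed 100% during the next two to four hours, seemingly as those cells rejoin the blood. My guess for NRG is therefore above 100%, though it needs testing. I'll pilot both strains with closely spaced bleeds from one minute, adding about 20 µl of washed fluorescent mouse red cells. Dividing each human-to-tracer ratio by its pre-injection value should show whether NRG has the same trough.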